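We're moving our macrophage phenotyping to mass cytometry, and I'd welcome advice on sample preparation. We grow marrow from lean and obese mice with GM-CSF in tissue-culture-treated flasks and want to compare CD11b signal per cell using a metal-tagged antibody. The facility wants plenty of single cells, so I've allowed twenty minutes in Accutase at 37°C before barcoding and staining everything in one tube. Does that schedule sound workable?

Change the digestion to ten minutes at room temperature, then gently scrape off whatever remains and combine both fractions from each flask. Warm Accutase can reduce CD11b staining, probably by cleaving the protein, and a lost epitope binds no antibody whatever its tag. Barcoding evens out staining but cannot repair earlier losses, which may differ between lean and obese cultures.

Supporting data are sparse, so pilot both groups against flasks scraped after 15 minutes in EDTA on ice. Should Accutase lower the signal in matched live cells beyond replicate variation, digest more briefly or go enzyme-free.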